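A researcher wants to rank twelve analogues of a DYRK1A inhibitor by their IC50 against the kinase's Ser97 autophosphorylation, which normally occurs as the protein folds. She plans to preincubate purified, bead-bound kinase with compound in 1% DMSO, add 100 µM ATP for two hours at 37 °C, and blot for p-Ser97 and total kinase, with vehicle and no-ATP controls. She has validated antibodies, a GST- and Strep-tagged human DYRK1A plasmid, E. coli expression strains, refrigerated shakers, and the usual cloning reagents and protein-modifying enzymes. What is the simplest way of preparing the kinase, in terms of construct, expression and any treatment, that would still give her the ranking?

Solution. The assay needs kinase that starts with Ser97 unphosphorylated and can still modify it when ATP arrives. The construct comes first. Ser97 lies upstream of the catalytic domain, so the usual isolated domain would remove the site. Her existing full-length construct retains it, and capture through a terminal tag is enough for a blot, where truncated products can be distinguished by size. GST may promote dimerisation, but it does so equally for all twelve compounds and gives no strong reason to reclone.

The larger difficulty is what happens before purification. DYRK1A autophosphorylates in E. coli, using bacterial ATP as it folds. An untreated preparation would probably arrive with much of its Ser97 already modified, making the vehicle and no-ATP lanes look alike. An empty site is only half the requirement, however, so which preparation would still react when ATP arrives? Removing phosphate from a finished kinase does not return it to its folding state, and stalling the protein with cold may also stall whatever must precede Ser97 phosphorylation. Either could leave every lane blank, with no IC50 to fit.

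Principles do not supply the way round this, which rests on a small amount of experimental evidence. Wild type tends to stay unresponsive whether it is stripped with lambda phosphatase or expressed cold. What works is very cold expression combined with an acidic residue at activation-loop Tyr319, which seems to stand in for an earlier tyrosine phosphorylation. Tyr321 must stay intact, as the equivalent mutants aggregate.

She does therefore need one round of mutagenesis. She should introduce Y319E, keep both tags, express for about 24 hours at 6 °C, and capture the protein cold with no phosphatase step. A small test with no ATP, ATP alone, and ATP plus the parent inhibitor will show whether the signal appears and can be suppressed. She can then rank the series on that batch, bearing in mind that the mutant only approximates folding wild type.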